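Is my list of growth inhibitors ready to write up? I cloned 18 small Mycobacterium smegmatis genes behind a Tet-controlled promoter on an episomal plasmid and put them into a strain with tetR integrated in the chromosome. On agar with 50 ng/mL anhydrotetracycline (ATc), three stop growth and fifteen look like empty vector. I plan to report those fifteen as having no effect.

**Best answer:** Not yet. ATc may leave TetR partly repressing, keeping an inhibitor below the level that stops growth. More ATc or less repressor may not fix that. Electroporate all 18 plasmids and empty vector into cells lacking TetR, then divide each construct's colonies per microgram by the vector's. Expect inhibitors to fall roughly a thousandfold or more, while harmless genes can fall tenfold. Count reproducible ratios below about 0.01 as additional hits, provided the same DNA transforms your uninduced TetR strain normally. That cutoff rests on limited evidence, so check it against your replicates.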